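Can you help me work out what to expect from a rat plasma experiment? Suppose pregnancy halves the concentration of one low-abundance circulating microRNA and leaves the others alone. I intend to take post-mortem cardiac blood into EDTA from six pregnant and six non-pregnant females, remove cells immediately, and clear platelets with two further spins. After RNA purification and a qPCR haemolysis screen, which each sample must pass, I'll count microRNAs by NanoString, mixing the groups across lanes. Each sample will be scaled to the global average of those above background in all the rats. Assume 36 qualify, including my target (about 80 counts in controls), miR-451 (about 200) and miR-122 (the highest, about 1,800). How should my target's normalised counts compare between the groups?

Let's start with what NanoString counts: barcodes attached to captured, tagged microRNAs, plus a few that stick nonspecifically. If our target were absent altogether, we would still see some counts, perhaps 10 to 20 as a rough guess. That floor doesn't halve in pregnancy. With a floor of 15, our 80 counts represent 65 of real signal, and halving that gives about 48 in total, a ratio of 0.6. To hide most of the change, background or cross-hybridisation would have to supply most of the original 80. The target clears background even in the pregnant rats, and nothing here points to an unusually sticky probe, so modest compression is likelier.

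Next we ask what else could put real microRNA into the tube. Red cells and platelets are the obvious sources, and either could swamp a scarce target or inflate the average we divide by. But we remove cells immediately, spin twice more and screen for haemolysis. We also have miR-451 at only 200 counts, whereas appreciable red cell lysis would push it towards the top of the list. That contribution looks small.

Then we check the denominator, since the target is part of its own reference. Losing about 40 counts from a total of several thousand shifts an arithmetic mean by around 1% or less, and halving one of 36 values shifts a geometric mean by about 2%. The abundant miR-122 could sway an arithmetic mean if liver leakage varied at collection, but it is unchanged by pregnancy under our assumption, so that would add scatter without favouring either group.

We should therefore expect the target's normalised counts in pregnant rats to be about half those in controls. That means roughly 40 to 50 against 80, with the ratio nearer 0.5 if we subtract background and nearer 0.6 if we leave it in.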